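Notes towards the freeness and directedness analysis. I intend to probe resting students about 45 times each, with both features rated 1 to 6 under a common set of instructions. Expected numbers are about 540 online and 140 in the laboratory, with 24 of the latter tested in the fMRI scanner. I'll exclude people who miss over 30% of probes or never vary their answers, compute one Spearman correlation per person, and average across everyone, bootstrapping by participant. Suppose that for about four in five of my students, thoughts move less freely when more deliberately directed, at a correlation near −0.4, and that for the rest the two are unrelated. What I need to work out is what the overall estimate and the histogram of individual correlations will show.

I picture a student settling down, drifting, being interrupted, rating and drifting again. In the scanner, that student is also lying amid noise and perhaps getting drowsy, which could change how the ratings relate. But those 24 people are only 3.5% of 680, so even if their association vanished, my mean would move by about 0.01.

An online student might instead tire and answer carelessly. That would weaken the correlation, but the exclusions remove the worst cases, and the supposed −0.4 already describes the students as probed.

What matters more for the histogram is that each person gives me only 45 moments. I estimate sampling noise of roughly 0.13 around −0.4 and 0.15 around zero, somewhat more if successive states linger. That is enough to blend the groups, especially with one four times larger, though it hardly biases the mean.

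So I expect an overall estimate near 0.8 × −0.4, or −0.32, with a 95% interval of roughly −0.34 to −0.30. The histogram should have one main peak near −0.4 and a right shoulder running through zero, probably without a distinct second peak. Its standard deviation should be roughly 0.2, and about one student in ten will show a positive correlation through sampling noise alone.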